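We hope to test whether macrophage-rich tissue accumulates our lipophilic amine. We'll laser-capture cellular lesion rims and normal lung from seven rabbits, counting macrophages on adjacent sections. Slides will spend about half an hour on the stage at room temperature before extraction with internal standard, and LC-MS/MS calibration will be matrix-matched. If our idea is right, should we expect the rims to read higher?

Notice that the property you're studying, sample composition, could also govern how much analyte survives preparation. When that happens ahead of any standard, a difference in yield is indistinguishable from a difference in content.

Your calibrators and internal standard never sit on that stage or inside a macrophage. For drugs like yours, microdissection can recover severalfold less from lesions than from lung, probably because of breakdown or incomplete release. Rims could thus read level with lung, or below it, despite real accumulation, and you might abandon a correct idea.

Find out by homogenizing trimmed cellular lesions and normal lung from the same seven rabbits. Work out a captured-to-homogenate factor for each tissue, using the geometric mean across animals, and divide your captured concentrations by it. Whole lesions only approximate rims, so state that limitation and keep the factors' uncertainty. Only then plot concentration against macrophage count.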